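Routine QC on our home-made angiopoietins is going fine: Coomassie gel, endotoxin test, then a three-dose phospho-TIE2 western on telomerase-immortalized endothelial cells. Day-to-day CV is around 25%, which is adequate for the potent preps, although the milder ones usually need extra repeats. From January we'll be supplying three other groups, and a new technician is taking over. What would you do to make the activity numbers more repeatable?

I'd report each prep's potency relative to a reference batch run alongside it, which cancels much of the daily variation. A 25% CV is normal for a western, so nothing is broken. Freeze a couple of years' supply of single-use reference aliquots for each angiopoietin at minus 80 °C, plus a mild prep as a running control.

For better precision on the milder preps, move to a phospho-TIE2 sandwich ELISA. That makes room for seven or eight threefold dilutions in duplicate culture wells. Report relative EC50 and maximum response separately, since partial agonists plateau lower. Run three to five preps by both methods before switching. If you only make occasional batches, keeping the western with duplicate doses on the rising part of the curve may be enough.

Bank the cells now, and fix the passage window, seeding density, serum lot, starvation period and stimulation time. Add a non-reducing lane to your Coomassie gel too, because oligomer content strongly affects activity.

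Before January, have the technician run the same samples alongside the current operator on three days. Start a control chart with those results and set repeat limits as runs accumulate. Send each batch out with the mean and range from two or three independent assays.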